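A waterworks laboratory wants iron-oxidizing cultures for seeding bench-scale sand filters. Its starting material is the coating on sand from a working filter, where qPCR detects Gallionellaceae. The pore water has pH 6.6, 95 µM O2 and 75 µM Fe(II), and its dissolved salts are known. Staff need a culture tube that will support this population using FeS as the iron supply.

Set a slanted FeS plug on plain agarose, leave a bare shelf beside it, and add liquid matching the pore water's major ions. The geometry follows from two facts: oxides carry cells downward, and FeS consumes oxygen. A flat plug thus gathers cells where they can barely respire, whereas a shelf receives both diffusing iron and oxygen. Some oxygen is lost on the way down, so start with an air headspace. Filter sand lies beyond the method's established use, so verify in blanks that shelf O2 and Fe(II) match the pore water, and track enrichment by qPCR.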